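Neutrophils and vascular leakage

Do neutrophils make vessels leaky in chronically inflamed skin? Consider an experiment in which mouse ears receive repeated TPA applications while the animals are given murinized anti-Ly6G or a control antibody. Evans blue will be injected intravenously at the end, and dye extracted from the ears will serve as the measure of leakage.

In TPA-inflamed mice, doses of this antibody that all but abolish neutrophils also elevate blood monocytes. A leakage difference therefore cannot be assigned from neutrophil loss alone. Determine absolute numbers of both populations in blood and ear, relative to inflamed isotype controls, identifying neutrophils without Ly6G. Should monocytes increase, repeat with rat 1A8, a weaker depleter, and establish that ear neutrophils fall substantially while monocytes stay level. Matching leakage results make the added monocytes an improbable cause. Attribute the leak to neutrophils when both regimens reduce it.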